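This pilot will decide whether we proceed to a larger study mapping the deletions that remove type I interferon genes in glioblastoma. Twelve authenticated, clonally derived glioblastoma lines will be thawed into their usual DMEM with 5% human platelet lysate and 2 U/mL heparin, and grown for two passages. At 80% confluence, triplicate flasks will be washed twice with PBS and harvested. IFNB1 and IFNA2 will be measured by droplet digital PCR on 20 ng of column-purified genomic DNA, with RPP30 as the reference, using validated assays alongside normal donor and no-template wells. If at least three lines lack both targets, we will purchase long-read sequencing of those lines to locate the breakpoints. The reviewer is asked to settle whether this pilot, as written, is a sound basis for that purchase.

The purchase depends on whether a line that appears to lack both targets really has a homozygous deletion, so I first look for ways of getting a false absence. Heparin stands out because it inhibits PCR and can carry through DNA purification. But the cells are washed twice, endpoint droplet PCR is fairly tolerant of inhibition, and RPP30 is measured in the same DNA. Serious inhibition would damage the reference too, whereas a deletion leaves abundant RPP30 with essentially no target. The donor wells show that both target assays are working.

The opposite error could come from the platelet lysate, which is human and might supply intact interferon genes. Platelets have no nuclei, however, and residual leukocyte DNA in a 5% supplement should be tiny beside the DNA from a washed, nearly confluent flask. At a typical 3.3 pg per haploid genome, 20 ng is about 6,000 genome copies. A retained locus should therefore give thousands of copies, and a few stray positive droplets would not disguise a deletion.

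Could the tumour genomes mislead me? RPP30 lies on chromosome 10, which often loses a copy in glioblastoma. That would distort exact copy numbers, but it cannot turn a present target into zero. Clonal derivation makes a mixture of deleted and intact cells unlikely, and two passages leave little room for drift. A primer site variant might silence one assay, but hardly two at separate genes. Cross-reaction among the similar IFNA genes is what assay validation addresses, and any interferon induction by the culture conditions is irrelevant to genomic DNA.

Finally, I ask whether the criterion fits the next step. Both genes lie in the 9p21 cluster near CDKN2A, where large homozygous deletions are well established in glioblastoma. Requiring both to be absent will pass over partial and single-copy losses, but that only makes the selection conservative. Two markers cannot show that the loss is one continuous deletion or where it ends, which is exactly what the long reads are for.

I am confident that the pilot is a sound basis for the purchase. I would run it as written and sequence the qualifying lines if at least three lack both targets.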